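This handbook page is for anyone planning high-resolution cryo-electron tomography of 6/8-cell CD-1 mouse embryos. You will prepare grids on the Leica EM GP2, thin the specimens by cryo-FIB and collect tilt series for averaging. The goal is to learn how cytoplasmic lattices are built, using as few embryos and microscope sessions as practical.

A lone blastomere, about 35 µm in diameter, vitrifies reliably in 2.33% each of DMSO and ethylene glycol, about one third of the 7.5% used for an intact embryo. Such cells give higher contrast and reach the same resolution with fewer particles. Lower cryoprotectant is a likely contributor but an unproven one, since imaging equipment and milling could be responsible for much of the gain. Steps 3 and 5 matter most.

1. Prepare all drops and grids, then remove the zona. You will have only about 10 minutes between starting dissociation and plunging.
2. Incubate for up to 2 minutes in 0.5% trypsin with 1 mM EDTA at 37°C to loosen the contacts. Wash in 4% BSA with 0.5 mM EDTA to end digestion.
3. Dissociate with a 50 µm pipette. This makes automated milling possible and raises the number of lamellae per embryo. Lattice structure survives, and reaggregated cells can still form blastocysts.
4. Hold the cells for 3 minutes in KSOM containing 1.75% of each cryoprotectant. This is only a loading step, and cells frozen from it vitrify incompletely.
5. Transfer to 2.33% of each for 3 minutes. Do not substitute the whole-embryo solution. It is unnecessary and may reduce contrast, even when the grids pass ice inspection.
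6. Distribute the cells sparsely on 200-mesh gold R2/2 grids, since crowding makes vitrification harder.
7. Blot for 6 seconds and plunge. The dose is established under these conditions, and must be rechecked for another stage, species or freezer.
8. Mill automatically to gather the many lamellae that averaging requires.

For projects on cell contacts or whole-embryo organization, or where a lattice map near 10 Å will do, leave embryos whole. Use 3.5% each for 6 minutes and 7.5% each for 3 minutes, then freeze and mill by hand. For finer lattice detail, follow the eight steps above.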